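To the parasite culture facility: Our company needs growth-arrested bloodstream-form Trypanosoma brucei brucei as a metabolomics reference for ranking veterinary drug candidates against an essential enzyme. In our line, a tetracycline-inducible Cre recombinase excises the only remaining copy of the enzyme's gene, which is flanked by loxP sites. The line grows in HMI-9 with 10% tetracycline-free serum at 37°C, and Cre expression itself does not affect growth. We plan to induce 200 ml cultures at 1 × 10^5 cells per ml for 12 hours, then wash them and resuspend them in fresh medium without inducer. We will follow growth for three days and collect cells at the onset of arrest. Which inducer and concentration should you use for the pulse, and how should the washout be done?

What does the pulse have to achieve? It must produce enough Cre to excise the gene in nearly every cell. Excision is effectively permanent, so I need neither sustained induction nor a finely timed shutoff.

Should I use tetracycline or doxycycline? Both should work. Doxycycline is more stable and potent, but stability matters little over 12 hours, and its greater lipophilicity could make it harder to remove. Tetracycline at 1 µg/ml is well below the concentrations expected to inhibit these cells.

Would carryover spoil the reference? Lingering Cre does not affect growth in this line, and ordinary washing removes nearly all free drug. With 0.5 ml left over each pellet, two 50 ml washes and resuspension in 200 ml dilute it 100 × 100 × 400 = 4 million-fold. Some may remain inside cells, but I see little reason to expect a substantial metabolic effect.

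Could I be wrong that arrest means enzyme loss? This worries me more, because cells may keep dividing until existing enzyme is depleted. Assuming a six-hour doubling time, they would reach 1 × 10^5 × 4 = 4 × 10^5 per ml at washout, and 4 × 10^5 × 4 = 1.6 × 10^6 only 12 hours later. Crowding could then produce a convincing plateau with the metabolome of spent medium. Cells that escaped excision could also contaminate the sample, since the stated facts do not establish that 12 hours is sufficient.

What would I do, then? I would pulse with freshly prepared tetracycline at 1 µg/ml, pellet at about 1,000 × g for ten minutes, wash twice in 50 ml of warm HMI-9 with tetracycline-free serum, and resuspend in fresh flasks. My two precautions would be to dilute as needed to stay below 1 × 10^6 per ml, alongside an identically handled uninduced culture, and to measure the remaining intact gene by qPCR at harvest. I am confident in the washout and fairly confident of extensive excision, but the timing of arrest will depend on the enzyme's turnover.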